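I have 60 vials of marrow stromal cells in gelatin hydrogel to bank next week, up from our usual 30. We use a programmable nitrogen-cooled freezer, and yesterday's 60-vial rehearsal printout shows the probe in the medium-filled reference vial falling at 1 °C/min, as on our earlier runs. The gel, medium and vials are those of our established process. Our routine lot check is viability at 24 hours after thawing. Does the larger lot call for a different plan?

Keep your existing plan. A load change is a concern in passive containers, where insulation and thermal mass set the pace and the advertised rate may be far from the real one. Cells can then suffer damage that a 24-hour stain overlooks.

Your freezer actively controls cooling, and the reference vial already shows the intended rate with all 60 positions filled. Run the same program with the rehearsed layout, file the printout, transfer the lot to liquid nitrogen storage and perform your normal viability check.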